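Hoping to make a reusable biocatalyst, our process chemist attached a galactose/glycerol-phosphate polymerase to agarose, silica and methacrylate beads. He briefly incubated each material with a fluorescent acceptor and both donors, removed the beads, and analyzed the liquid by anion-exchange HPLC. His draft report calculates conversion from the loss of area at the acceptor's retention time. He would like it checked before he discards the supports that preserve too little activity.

Retention on anion exchange does not track length for short chains of this polymer. Galactose moves them earlier and glycerol-phosphate moves them later, so products with five or more added repeats can remain almost on top of the acceptor. His calculation counts them as starting material, and a support that merely slows the enzyme could appear to kill it. He should judge extension by gel.

1. Prepare short standards through alternating single transfers, using mutants with one working transferase domain and filtering out the enzyme between steps. Confirm that they separate from the acceptor on 25% polyacrylamide, since single-repeat resolution is not assured.
2. Begin with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, adjusting from a time course with soluble wild type. Keep enzyme low because it can start chains without acceptor.
3. Include enzyme-free beads, a no-acceptor reaction, soluble wild type and single-donor reactions.
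4. Combine each quenched sample with an equal volume of 2 M sucrose. Load it on the 25% gel, always alongside unreacted acceptor.
5. Record fluorescence, then stain with Alcian blue and silver. Staining is the established readout but may miss the shortest chains. Fluorescence should help reveal them and exclude untagged polymer.
6. Count a preparation as active if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls. Read positions from those lanes, since tag and charge influence migration.
7. Return doubtful preparations to HPLC with only the donor that the acceptor's end requires. An earlier peak for galactose, or a later one for glycerol-phosphate, establishes one transfer only. Alternatively, seek late polymer after a night with a hundredfold donor excess.

The cancellation is known from one polymer family on one column type, so he should also inject his standards to learn which lengths his column hides.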